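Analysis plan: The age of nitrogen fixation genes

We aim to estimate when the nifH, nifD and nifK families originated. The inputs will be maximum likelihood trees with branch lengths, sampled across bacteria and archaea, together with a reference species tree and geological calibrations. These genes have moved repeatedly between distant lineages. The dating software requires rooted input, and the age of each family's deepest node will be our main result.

A quick reconciliation at default costs could have us date the wrong ancestor. Heavy transfer pushes parsimonious reconciliation roots toward the tips. In simulated prokaryotic families, making transfer more expensive improves root accuracy even when transfer is frequent, but in real transfer-rich bacterial families it only slightly reduces the skew.

Why should a higher cost help? The reason is unknown. Cheap transfers may let wrong roots fit too easily, or may leave more ties to be broken arbitrarily. Our choices rest on the effect itself and stand under either explanation.

Because our trees are reconstructed and transfer is substantial, we will root them by minimal ancestor deviation (MAD), which selects the position whose branch lengths depart least from a molecular clock. Any reconciliation rooting run for comparison will use loss/duplication/transfer costs of 1/2/5 instead of 1/2/3, with no reduction for mobile genes.

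MAD becomes less accurate as lineages depart from a clock, so we will report ages as conditional on the root. The MAD-rooted trees will go forward to dating.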